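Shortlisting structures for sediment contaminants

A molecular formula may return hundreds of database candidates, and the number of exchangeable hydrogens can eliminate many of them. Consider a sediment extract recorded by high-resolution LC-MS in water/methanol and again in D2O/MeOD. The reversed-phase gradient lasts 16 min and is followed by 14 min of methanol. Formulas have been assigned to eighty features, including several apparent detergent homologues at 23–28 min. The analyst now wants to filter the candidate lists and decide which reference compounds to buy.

Before rejecting any candidate, search for the deuterated partner of every hold peak from two minutes before the gradient ends to beyond its normal time, here 14–30 min. Surfactants built from a polar head and a long apolar tail may elute up to about 10 min earlier in D2O/MeOD, forming a compact group of sharpened peaks. A search near the original time then yields either no count or a count from an unrelated ion, which can eliminate the correct structure.

First, divide the features by probable structure and elution region. Match those in the gradient within about ±0.4 min to begin with. For the detergent homologues, examine 16–19 min first, but retain the full range because some late compounds are unaffected.

Second, predict the ions for each candidate. A molecule bearing n hydrogens on O, N or S shifts by (n+1) × 1.00628 as [M+D]⁺ and by (n−1) × 1.00628 as [M−D]⁻. Carbon-13 mimics a single deuterium to within 0.0029 Da, so inspect such matches closely.

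Third, recover apparently lost peaks from the earlier full scans instead of prolonging the run. Where MS/MS is lacking, reacquire over the same broad interval with an inclusion list and isolation of about 1 m/z. Average response falls by roughly half, and a weak anion that vanishes should be recorded as having an unknown count.

Fourth, measure standards, late surfactants among them, under both conditions. Plot the two retention times against each other and refine the limits for gradient and hold separately. Support for the large shift is narrow, resting mainly on anionic surfactants and one column type, so it needs local verification.

Fifth, require agreement in accurate mass, fragmentation and homologue behaviour, allowing for deuterium that fragments collect in the collision cell. Only then calculate n from the precursor shift, discard candidates that disagree, and choose reference compounds from those remaining.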